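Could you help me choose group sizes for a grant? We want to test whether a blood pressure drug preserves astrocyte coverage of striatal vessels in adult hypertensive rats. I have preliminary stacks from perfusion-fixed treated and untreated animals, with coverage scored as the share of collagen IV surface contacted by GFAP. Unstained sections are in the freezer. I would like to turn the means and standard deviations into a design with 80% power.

Your power calculation needs remeasured inputs. Collagen IV staining in such brains often fades where GFAP wrapping is densest, so your scores probably run low. If treatment changes how much surface goes unseen, the group difference is distorted too, and extra rats cannot correct that. Nobody should assume a correction factor, since the evidence is only qualitative.

1. Stain the frozen sections for GFAP, collagen IV and an endothelial marker such as RECA-1. Verify that the added marker persists through thick astrocyte sleeves without compromising GFAP. For future animals, remember that perfused tomato lectin can label incompletely and fluorescent gelatin can reduce GFAP-positive area, at least in mice.
2. Segment only the endothelial channel, without filling gaps from GFAP.
3. Set one contact distance from clearly apposed processes, and find each rat's percentage of vessel surface within that distance of GFAP.
4. Rescore collagen-positive segments alone to estimate each group's bias.
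5. Take the between-animal standard deviation s from step 3 and choose the smallest worthwhile difference d. For 80% power at two-sided 5% significance, allow roughly 16 × s² / d² rats per group.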